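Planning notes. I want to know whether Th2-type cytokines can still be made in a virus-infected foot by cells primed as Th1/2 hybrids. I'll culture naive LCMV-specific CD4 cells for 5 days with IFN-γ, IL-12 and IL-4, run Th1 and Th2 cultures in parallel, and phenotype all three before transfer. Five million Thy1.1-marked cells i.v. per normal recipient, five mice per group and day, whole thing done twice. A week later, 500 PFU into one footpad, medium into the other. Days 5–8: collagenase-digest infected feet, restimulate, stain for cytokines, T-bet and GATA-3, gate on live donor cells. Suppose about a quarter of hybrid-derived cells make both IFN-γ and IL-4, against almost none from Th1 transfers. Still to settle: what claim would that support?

Your stain detects cytokine accumulated during restimulation, so it reports what a cell recovered from the foot can make. It doesn't show what that cell was secreting in the tissue, but capacity is what you are asking about.

Could something else give the double signal? A donor cell stuck to an IL-4-producing host cell could, as could background staining in a digest. Those artefacts would have to account for a quarter of hybrid-derived events while sparing Th1 donors from equally inflamed feet, which is implausible with ordinary singlet gating. If the hybrids had lost their Th2 capacity, they should resemble the Th1 transfers, making IFN-γ with almost no IL-4.

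The hybrid culture might also contain ordinary Th2 cells that acquire IFN-γ during infection. That would matter if the starting culture were substantially mixed, but largely uniform T-bet and GATA-3 co-expression before transfer would make it an unlikely main source.

Finally, the cells that reach the foot and expand may be a selected subset. Strong selection would distort an estimate of stability across all five million cells, but it cannot undo the finding that dual producers are present at the site.

The result would therefore support the claim that progeny of hybrid-primed cells reach a virus-infected foot, where a substantial fraction can still co-produce IL-4 and IFN-γ on restimulation, 12–15 days after transfer and despite the Th1-promoting infection. T-bet and GATA-3 co-expression in those cells would strengthen it. Report the quarter as a fraction of donor cells recovered from the foot.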